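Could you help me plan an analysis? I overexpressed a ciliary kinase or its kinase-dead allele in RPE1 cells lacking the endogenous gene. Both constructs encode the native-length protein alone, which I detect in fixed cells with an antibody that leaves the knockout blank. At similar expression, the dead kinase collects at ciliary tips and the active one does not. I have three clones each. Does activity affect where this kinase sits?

A bright tip develops when delivery, retention or retrieval shifts enough to concentrate protein there. With overproduced fluorescent fusions, the tag can contribute, possibly by self-associating at a concentration only the mutant reaches. That situation calls for repeating the comparison with an unrelated monomeric tag. Your proteins are untagged, and the antibody arrives after fixation, so you can proceed with the ordinary comparison.

1. Acquire unsaturated images with identical settings, using a basal body stain to orient each cilium.
2. Trace intensity from base to tip with the genotypes concealed.
3. Divide mean tip intensity by mean shaft intensity, subtracting background from each first. A result near one means no enrichment.
4. Summarize each clone, and judge the genotype difference against the spread among clones.
5. Co-stain for IFT88 to see whether the transport machinery also collects there.

A consistent difference supports the conclusion that the inactivating mutation changes the kinase's distribution at this expression level. You can then ask whether it arrives faster, binds more tightly or returns less efficiently.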